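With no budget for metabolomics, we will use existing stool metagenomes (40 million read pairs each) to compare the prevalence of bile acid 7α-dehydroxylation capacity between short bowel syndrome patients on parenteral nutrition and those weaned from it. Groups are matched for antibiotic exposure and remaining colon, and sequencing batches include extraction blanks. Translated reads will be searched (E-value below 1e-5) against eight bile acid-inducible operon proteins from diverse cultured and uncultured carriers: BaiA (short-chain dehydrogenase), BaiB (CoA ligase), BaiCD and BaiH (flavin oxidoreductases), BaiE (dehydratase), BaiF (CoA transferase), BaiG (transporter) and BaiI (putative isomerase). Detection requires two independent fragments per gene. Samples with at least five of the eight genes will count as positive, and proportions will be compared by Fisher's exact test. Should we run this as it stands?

Antibiotics and remaining colon are matched, and blanks cover contamination, so I'll start with depth. A 1 kb gene in a 4 Mb genome receives about one four-thousandth of that organism's reads. With 40 million mostly microbial pairs, I expect 100 fragments at 1% abundance and two at 0.02%. Scarce carriers could be missed, especially where host DNA takes much of the library.

But the same arithmetic applies to any related gene that passes the search. An E-value of 1e-5 indicates homology without establishing function. Short-chain dehydrogenases, CoA ligases, flavin oxidoreductases, CoA transferases and transporters are widespread in gut bacteria that cannot 7α-dehydroxylate anything. Those families cover BaiA, B, CD, H, F and G, which is six genes when I need only five. A sample could pass without BaiE, the key dehydratase.

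Would the two-fragment rule stop that? An organism such as E. coli at 10% abundance would supply about 1,000 fragments per homolog, so only 0.2% of them would need to match. Diverse references don't help if the reads have no competing non-Bai proteins to match, and blanks won't flag DNA that really belongs to the stool.

So I expect positivity near 100% in both groups, even if true carriage differs greatly. Fisher's test would then return an uninformative null, and any difference could simply reflect background flora. Requiring more fragments would lose rare true carriers before it lost abundant homologs. The fix has to be in read assignment, which needs no new sequencing.

I won't run this as written. I'll search competitively against Bai proteins and their non-Bai relatives, with per-gene cutoffs set on simulated reads from known carriers and noncarriers, and require specific baiE and baiCD hits among the five genes. Because true carriers may sit near the detection limit, I'll make the calls at equal microbial read depth, then use Fisher's test to compare the prevalence of detectable bai carriage.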